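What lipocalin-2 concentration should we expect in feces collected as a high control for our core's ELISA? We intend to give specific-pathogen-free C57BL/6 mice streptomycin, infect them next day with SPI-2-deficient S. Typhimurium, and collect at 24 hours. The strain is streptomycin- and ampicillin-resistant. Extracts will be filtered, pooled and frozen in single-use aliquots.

Best answer: Repeated thawing is what people usually fear with pooled controls, and single-use aliquots remove that problem.

Your yield, however, rests on a host response following automatically from colonization. When an antibiotic clears the way, it also shapes the remaining flora, and the response can be large or tiny at the same bacterial load.

With streptomycin and this mutant, your donors may shed abundantly yet have less than 100 ng/g, even though SPI-1 is functional. Your high control would then fall below the 200 ng/g threshold for inflammation.

Pretreat with ampicillin, which your strain already tolerates. It gives roughly 100 times more day-one lipocalin-2, on the order of 10,000 ng/g. The reason is unresolved, and the figure may not transfer exactly between colonies. Give one gavage of 20 mg sodium salt in 50 µL sterile water, then 5 × 10^7 CFU orally after 24 hours. Try a few donors first, confirm colitis histologically, and assay each extract before it goes into the pool.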